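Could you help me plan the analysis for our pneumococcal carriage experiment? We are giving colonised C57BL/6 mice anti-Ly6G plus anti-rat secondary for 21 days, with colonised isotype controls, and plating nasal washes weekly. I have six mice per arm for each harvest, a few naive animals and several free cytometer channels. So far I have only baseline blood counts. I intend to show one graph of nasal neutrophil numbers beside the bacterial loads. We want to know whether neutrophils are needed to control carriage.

Build that graph around two populations, Siglec-F+ and Siglec-F− neutrophils. Both live in the nose, and weeks of this regimen can remove the positive cells more dependably than the negative ones. Suppose the positive cells made up a quarter of the total and all vanished while the others stayed. Your graph would suggest a feeble 25% depletion, although an entire subset was gone.

1. Take nasal tissue from both arms on days 7, 14 and 21, with naive animals as a baseline. Blood, spleen and marrow cannot substitute, because Siglec-F+ neutrophils are scarce there. If the inoculum reaches the lungs, process them separately.
2. Shortly before euthanasia, label circulating cells with intravenous fluorescent anti-CD45.
3. Stain surface markers, leaving Siglec-F and CD11c out of any dump channel. Fix and permeabilise before staining Ly6G, as your treatment masks it on the surface.
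4. Gate live singlet leukocytes that lack the intravenous label and express CD11b and intracellular Ly6G. Set the Siglec-F split with a fluorescence-minus-one tube. Siglec-F+ cells lacking Ly6G are eosinophils.
5. In controls, confirm that the positive subset has more CXCR2, CD11c and CD49d, and less CD62L.
6. Tabulate percentages and absolute numbers by subset, tissue and day, alongside totals. Compute depletion as 100 × (1 − mean treated count / mean same-day control count), add confidence intervals, and assess success for each subset. This step matters most.

Then read the bacterial loads against that table. If carriage is unchanged, any subset that persisted could still be controlling it. If carriage rises, the depleted subset is implicated, though perhaps not alone, since the antibody targets both.

The evidence for uneven loss is slim, results differ among labs, and the mechanism is unknown. Let your own table establish whether it happens here.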